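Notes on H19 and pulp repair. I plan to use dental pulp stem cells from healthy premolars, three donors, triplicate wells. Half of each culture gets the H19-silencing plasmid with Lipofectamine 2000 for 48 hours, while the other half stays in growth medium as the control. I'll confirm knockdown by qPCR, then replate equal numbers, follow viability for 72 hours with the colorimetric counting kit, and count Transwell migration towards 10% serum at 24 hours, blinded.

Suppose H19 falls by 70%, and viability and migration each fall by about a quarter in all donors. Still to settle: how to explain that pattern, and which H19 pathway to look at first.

Lipofectamine 2000 carries DNA into cells in cationic lipid complexes that disturb membranes, and plasmid DNA in the cytoplasm can trigger innate immune signalling. Primary mesenchymal cells, including pulp stem cells, often respond with slower growth and some death, whatever the plasmid encodes. My control receives neither lipid nor DNA, so the two halves differ in the whole transfection procedure as well as in H19.

That stress could readily account for a drop of a quarter, and it pushes both readouts in the observed direction. Replating equal numbers corrects for cells already lost, but survivors can remain impaired for days, which covers both assays. Agreement across donors would be expected from toxicity too. The 70% fall in H19 shows that the transcript went down without showing that its loss caused anything.

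I therefore could not attribute this pattern to H19, and choosing a pathway would be premature. I'll add a non-targeting plasmid with the same backbone, DNA amount, lipid dose and timing for each donor, and make that the main comparison. Untreated cells will show the cost of transfection itself, and a second H19-targeting sequence will test specificity.

If the non-targeting plasmid lowers viability and migration just as much, the procedure explains the result. If both silencing constructs fall clearly below it, that remaining gap is the H19 effect, and pathway work can start from there.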